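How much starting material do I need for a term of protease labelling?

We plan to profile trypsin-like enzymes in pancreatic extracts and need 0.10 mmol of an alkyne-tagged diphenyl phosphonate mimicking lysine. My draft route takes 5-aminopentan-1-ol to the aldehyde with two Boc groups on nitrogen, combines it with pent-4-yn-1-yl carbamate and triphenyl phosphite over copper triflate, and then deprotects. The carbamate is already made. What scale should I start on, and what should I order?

Order 5-bromopentan-1-ol and carry the nitrogen as an azide, because that choice dominates your scale. A second Boc prevents the aldehyde from cyclising, but expect 5% or less from this Birum-Oleksyszyn condensation, possibly because the Lewis acid removes one Boc. The azide gives about 60–70%, even with your carbamate. Phthalimide is a poor substitute, since hydrazine can cleave the phosphonate esters.

1. Heat the bromide with sodium azide in water at 80 °C for 18 hours. Extract into ether and wash out inorganic azide before any contact with dichloromethane, acid or copper. Small organic azides can explode, so keep batches small, use a shield and never distil them.
2. Make 5-azidopentanal with Dess-Martin periodinane in dichloromethane for 4 hours, warming from 0 °C to room temperature.
3. Stir it with your carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. Exclude reductants, which could promote cycloaddition. Other phosphites may need a different catalyst and solvent.
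4. Reduce with polymer-supported triphenylphosphine in THF for about 72 hours at room temperature, supplying water to hydrolyse the iminophosphorane. Filter off the resin.
5. Confirm azide loss by infrared, and check the alkyne and both phenyl esters by NMR and mass spectrometry.

The quoted yields rest on few examples and cover only the condensation, so pilot everything, including the reduction. Then divide the moles required by the product of the fractional yields. With placeholder values for the four reactions, 0.10/(0.8 × 0.7 × 0.6 × 0.5) is about 0.60 mmol, or 100 mg of bromide. Your draft would need at least twelve times the moles, other yields being equal.

Before profiling, run progress curves and jump dilution on representative proteases, and include inhibitor-pretreated controls. A gel band alone does not prove irreversible binding.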